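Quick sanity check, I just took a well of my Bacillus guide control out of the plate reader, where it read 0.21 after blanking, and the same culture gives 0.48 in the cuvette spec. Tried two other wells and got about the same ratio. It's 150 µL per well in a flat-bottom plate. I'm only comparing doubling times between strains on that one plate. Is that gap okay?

Yes, that gap is expected. In a standard 96-well plate, 150 µL gives a light path of roughly 0.45 cm, compared with 1 cm in the cuvette, and your ratio of 0.44 fits that nicely.

A constant factor doesn't change doubling time, so there's no need to convert anything. Fit the natural log of the blanked plate readings against time, using the same exponential OD range for each strain, and divide ln 2 by the slope.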